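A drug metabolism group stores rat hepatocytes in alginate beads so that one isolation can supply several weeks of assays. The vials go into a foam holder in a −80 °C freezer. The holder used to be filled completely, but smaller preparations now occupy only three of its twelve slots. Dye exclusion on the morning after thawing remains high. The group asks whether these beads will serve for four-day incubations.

Temperature falls at the rate of heat loss divided by heat capacity. Removing vials reduces that capacity, so cooling can accelerate. Any resulting injury may take days to break membranes, so early dye exclusion can stay high.

It follows that both cooling and later function need measuring. Record a dummy vial's temperature with the three-vial load about four times. Aim for 1 °C/min between −10 and −40 °C, adding medium-filled blanks and retesting if faster. Because hepatocyte tolerance may differ, compare survival and albumin secretion against unfrozen beads on days one and four.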